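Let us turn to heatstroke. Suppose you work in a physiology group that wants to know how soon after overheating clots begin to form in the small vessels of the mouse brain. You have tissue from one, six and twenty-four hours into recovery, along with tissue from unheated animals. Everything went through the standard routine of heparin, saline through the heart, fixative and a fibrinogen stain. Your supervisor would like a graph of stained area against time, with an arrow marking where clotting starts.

Think about how a point on that graph gets made. You pump fluid through the vessels until the blood is gone, and then you stain what remains. To be counted, a clot has to hold on. But a newly formed coagulum may be drifting, or clinging for a moment before it dissolves. So your arrow marks when clots became anchored, which may be well after they appeared. And your unheated controls cannot tell you what went down the drain.

To place that arrow, you must look without flushing. Leave out the heparin, too, since it inhibits the very thing you are timing.

Here is how. Give 100 microlitres of green fluorescent fibrinogen, at 1.5 milligrams per millilitre, intravenously, both 48 and 24 hours before imaging. Show up the plasma with two per cent Evans blue, four millilitres per kilogram intraperitoneally. Anaesthetise the mouse and thin its skull, stopping often and irrigating so the drill does not burn the cortex. At your earliest recovery time, collect two-photon stacks from four to six places, and film for 15 to 45 minutes to catch passing events. Do the same in unheated mice.

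Flowing fibrinogen glows faintly, while clumps shine. Keep one tally for travelling clumps and another for fixed blockages. Note any dark stretches without flow as well, since they may hide unlabelled clot. Each mouse is one replicate. If you already see an excess, start sooner.

Now, this reasoning comes from limited observations in mouse cerebral malaria, and washout itself has not been directly demonstrated. So check it in heatstroke by perfusing and staining the brains you filmed, comparing each readout with its own controls. If the clumps are missing, your histology skips that stage. Remember also that you filmed only the surface, and deep structures still need sections.

Then give your supervisor two arrows, one for the first coagula and one for the first deposits that survive perfusion.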